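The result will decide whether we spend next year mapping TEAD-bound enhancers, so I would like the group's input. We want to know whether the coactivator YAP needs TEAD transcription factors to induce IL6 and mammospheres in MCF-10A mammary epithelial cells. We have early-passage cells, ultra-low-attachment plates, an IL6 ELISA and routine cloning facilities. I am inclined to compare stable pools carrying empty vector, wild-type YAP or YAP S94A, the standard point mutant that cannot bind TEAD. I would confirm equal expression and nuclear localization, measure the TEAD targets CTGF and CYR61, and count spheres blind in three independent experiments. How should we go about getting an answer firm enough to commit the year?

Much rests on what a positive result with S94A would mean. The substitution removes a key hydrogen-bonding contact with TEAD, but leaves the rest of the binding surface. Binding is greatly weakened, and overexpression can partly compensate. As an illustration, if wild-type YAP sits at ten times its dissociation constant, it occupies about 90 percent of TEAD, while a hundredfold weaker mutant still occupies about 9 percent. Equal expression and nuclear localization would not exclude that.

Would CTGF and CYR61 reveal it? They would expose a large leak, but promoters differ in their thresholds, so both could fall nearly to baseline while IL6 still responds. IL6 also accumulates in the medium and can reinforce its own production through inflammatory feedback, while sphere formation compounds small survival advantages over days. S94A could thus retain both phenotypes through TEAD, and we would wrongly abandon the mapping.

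What if S94A is inactive, though, which is the result that would launch the year? We know that it binds TEAD poorly, but not that this is all it has lost. One protein surface can serve several partners. If another transcription factor used this region to induce IL6, the mutant would still be abundant and nuclear, and would still fail to induce CTGF, CYR61, IL6 and spheres. Every check would pass even with TEAD irrelevant to our phenotypes. The set-up cannot tell us whether such a partner exists, so we need to leave YAP intact and remove TEAD. That also avoids relying on a leaky mutant.

We should make the deciding experiment vector versus wild-type YAP, each with control shRNA or shRNA against all expressed TEAD paralogs. We should confirm that CYR61 induction collapses in healthy cells, and rescue with shRNA-resistant TEAD. We commit the year if depletion removes the IL6 and sphere responses, and hold off if they persist, whatever S94A does. I cannot predict the outcome, but I am confident the mutant alone cannot settle it.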